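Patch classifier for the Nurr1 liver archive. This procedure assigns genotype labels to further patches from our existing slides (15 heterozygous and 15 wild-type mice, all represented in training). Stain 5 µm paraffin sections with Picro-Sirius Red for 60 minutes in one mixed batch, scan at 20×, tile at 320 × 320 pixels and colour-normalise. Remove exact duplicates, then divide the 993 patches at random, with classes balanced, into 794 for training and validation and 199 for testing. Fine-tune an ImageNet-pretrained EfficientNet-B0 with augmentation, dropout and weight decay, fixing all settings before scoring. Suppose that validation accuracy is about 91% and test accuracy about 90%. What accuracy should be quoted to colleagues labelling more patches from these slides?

A random holdout estimates performance on material drawn from the same pool as the test set. It was developed for independent examples, whereas your patches come in families that share a mouse, a section and a staining history. The network could therefore recognise a slide and recall its genotype without learning anything general about Nurr1. That could inflate accuracy considerably for new mice. However, your colleagues will be labelling patches from these same slides, with all 30 mice represented in training, so any such cues will be available to them too. The split matches the intended use, provided that further patches are tiled and selected in the same way.

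You might also have drawn a lucky split. With 199 test patches at 90%, the binomial standard error is about two percentage points, giving a 95% interval of roughly 85 to 94%. Luck could easily account for a few points, but it is very unlikely to make a 75 or 80% classifier look this good. Your settings were fixed before scoring, so the test set has not been used to pick a winner, and the 91% validation result is consistent with it. Repeating the split would refine the estimate, but is unlikely to change the message.

I would quote about 90% accuracy (roughly 85 to 94%, from 199 held-out patches) for further patches from these slides, processed in the same way and with a similar class balance. Add that the figure applies to this archive only. It does not measure accuracy on new mice or staining batches, or show that the features being used are caused by genotype.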